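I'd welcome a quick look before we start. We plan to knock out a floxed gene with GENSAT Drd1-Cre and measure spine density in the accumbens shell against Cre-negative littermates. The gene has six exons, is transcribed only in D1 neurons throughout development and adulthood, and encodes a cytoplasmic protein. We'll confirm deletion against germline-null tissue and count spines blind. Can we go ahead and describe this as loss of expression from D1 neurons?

Your description depends on a marker restricting a change to one class of cell. Such markers are often shared with other lineages or earlier stages, so effects arising elsewhere get pinned on the intended class. With this particular driver, most shell D2 neurons can lose a floxed gene's mRNA too, perhaps because they express Cre while developing. For a gene active in both types, you would have to measure D2 retention against Cre-negative and null animals.

But D2 neurons can only lose a transcript that they would otherwise make. Yours is confined to D1 neurons at every age, so recombination anywhere else removes no expression. Your planned confirmation will show whether the intended deletion worked. Go ahead with the controls you have, and, once deletion is confirmed, use that description.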